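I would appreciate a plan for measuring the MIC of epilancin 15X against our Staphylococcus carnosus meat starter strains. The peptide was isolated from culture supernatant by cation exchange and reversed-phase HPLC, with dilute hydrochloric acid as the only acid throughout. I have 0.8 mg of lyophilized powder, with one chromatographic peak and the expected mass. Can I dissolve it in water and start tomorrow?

Yes, you can. Epilancins need extra preparation when they have met trifluoroacetic acid, usually during HPLC or cleavage from a synthesis resin. Trifluoroacetate then stays with the dried peptide and can inflate the MIC unless removed by repeated lyophilization from 2 mM HCl. Your material came from culture and has seen only hydrochloric acid, so there is no trifluoroacetate to remove. Proceed with ordinary broth microdilution.

1. Start fresh cultures today, including a known sensitive strain if you have one.
2. Tomorrow, dissolve the thoroughly dried powder in sterile water in a low-binding tube. Measure the peptide concentration, because the powder's weight includes counterions and moisture.
3. Prepare a 40 µM working solution in brain-heart infusion broth. Make a twelve-point twofold series in the same broth, leaving 50 µL in each well.
4. Dilute each culture to 2 × 10⁵ CFU/mL and add 50 µL per well. This gives 10⁵ CFU/mL and peptide concentrations from 20 to about 0.01 µM.
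5. Include wells without peptide to confirm growth and uninoculated wells to confirm sterility. Plate a dilution of the inoculum to check the count.
6. Cover the plates and incubate them at 37 °C for 18 hours.
7. Provided the controls behave properly, record the lowest concentration with no visible growth as the MIC.
8. Repeat with independent cultures, aiming for three determinations per strain, and report the medium, inoculum and incubation conditions with the values.

Sensitive S. carnosus should come out near 0.16 µM under these conditions, although your starters may differ. A gap of one dilution is ordinary assay variation and should not be used to rank them. If every strain looks much less susceptible, check the stock concentration, the inoculum and the peptide's integrity first.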